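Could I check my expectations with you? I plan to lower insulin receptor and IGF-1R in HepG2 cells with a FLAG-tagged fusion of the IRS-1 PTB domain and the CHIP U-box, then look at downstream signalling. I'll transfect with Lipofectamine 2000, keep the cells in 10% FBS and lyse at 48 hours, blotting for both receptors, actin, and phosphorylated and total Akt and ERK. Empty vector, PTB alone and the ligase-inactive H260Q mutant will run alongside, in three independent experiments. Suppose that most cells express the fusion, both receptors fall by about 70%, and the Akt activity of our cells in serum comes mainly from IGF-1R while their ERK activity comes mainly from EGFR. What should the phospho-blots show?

I start with what the fusion can recognise. The IRS-1 PTB domain binds the phosphorylated juxtamembrane NPXY motif of both receptors, bringing the U-box close enough to promote their ubiquitination. With most cells expressing it and both receptors down by 70%, the lysate should reflect that loss well.

My first question is whether it could also degrade EGFR, which carries NPXY motifs of its own. That would lower phospho-ERK for a reason unrelated to your targets. However, those sites are mainly Shc and Grb2 docking sites, and the IRS-1 domain prefers particular upstream hydrophobic residues. The fusion also lacks CHIP's TPR domain, which normally recruits chaperone clients. Overexpression could allow some weak binding, but it would have to remove a substantial share of active EGFR to shift ERK, and I think that unlikely.

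I also wonder whether the remaining 30% of receptor could sustain Akt, helped by weaker negative feedback through S6K. That could soften the fall, but serum is a modest stimulus compared with a saturating dose of IGF-1, and the fusion preferentially targets activated receptors, so I doubt it would erase the effect. Finally, the PTB domain can compete with endogenous IRS proteins without degrading anything. Your PTB-alone and H260Q lanes will show how much that contributes.

So I expect a clear fall in phospho-Akt relative to total Akt, perhaps by half as a rough estimate, with phospho-ERK staying close to empty vector because its main EGFR input remains. Total Akt, total ERK and actin should be essentially unchanged. PTB alone and H260Q should leave receptor levels intact and give normal or modestly reduced phospho-Akt, and the further drop with the active fusion is the part I would attribute to its ligase activity.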